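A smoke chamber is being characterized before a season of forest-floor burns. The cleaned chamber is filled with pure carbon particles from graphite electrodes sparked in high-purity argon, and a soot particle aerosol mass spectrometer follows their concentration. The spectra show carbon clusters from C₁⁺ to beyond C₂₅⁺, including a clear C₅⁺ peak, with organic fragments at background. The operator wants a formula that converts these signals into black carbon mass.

Carbon cluster ions reflect the refractory carbon vaporized in the laser, whether it entered the instrument or formed there. Each signal can thus be written as Cₙ = Pₙ + Aₙ, where P comes from sampled refractory carbon and A from charred organics.

In smoldering biomass smoke, A probably dominates from C₅⁺ upward, which is why only C₁⁺–C₄⁺ should be counted there. These particles, however, are pure carbon with no organic material to char. Hence A is effectively zero, and every cluster, C₅⁺ included, represents the sample.

For a black carbon concentration BC, a fraction CE is collected and detected with relative ionization efficiency RIE. The summed nitrate-equivalent signal is therefore BC × CE × RIE, giving the ordinary expression

BC = ΣCₙ/(RIE × CE).

Fit all detectable clusters, subtract the filtered background and add them. Determine RIE over the same ions, preferably with mass-selected particles from this generator. If that calibration already includes their incomplete overlap with the laser, do not correct for it twice.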